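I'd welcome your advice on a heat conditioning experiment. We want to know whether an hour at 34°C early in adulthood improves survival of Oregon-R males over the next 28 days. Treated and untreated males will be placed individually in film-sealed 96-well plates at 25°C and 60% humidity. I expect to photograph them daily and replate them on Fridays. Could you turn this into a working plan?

The combination of Oregon-R males and Friday-only replating needs attention. Under your conditions, these males survive four weeks less well with weekly changes than with changes every 2–3 days. Your controls would suffer avoidable deaths, and any apparent benefit of heat could reflect better tolerance of the housing. Shortening the interval is the most useful change you can make.

1. Collect males of the same age and assign them randomly to heat or sham treatment, handling both groups alike apart from temperature.
2. Prepare plates with 170 µL of food per well. Cut a cross in the film above each well and introduce one fly by aspirator, without anesthesia. Put both treatments on every plate and use several plates.
3. Move every survivor to a fresh plate on Monday, Wednesday and Friday, preserving its well position. Keep both groups on this timetable even if one looks healthier. Roomier 24- or 48-well plates are no substitute, as they do not improve matters.
4. Take your daily photographs, confirm deaths and log escapes separately. Compare the survival curves through day 28, censoring escaped flies when they were lost.
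5. If you extend the work to total lifespan, start both treatments in conventional vials as well. Frequent replating improves four-week survival, but it has yet to be shown to equal vial housing. Rely on the vials if the plates lag.

You may see droplets gathering inside the wells. It is possible that they contribute to deaths, though deteriorating food could also explain the losses. Replace the whole plate on schedule even when it looks dry.

Colleagues who use w1118 may tell you that once a week is enough, and for their strain it is. For your Oregon-R males, budget for about twelve sets of plates and replate three times a week.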